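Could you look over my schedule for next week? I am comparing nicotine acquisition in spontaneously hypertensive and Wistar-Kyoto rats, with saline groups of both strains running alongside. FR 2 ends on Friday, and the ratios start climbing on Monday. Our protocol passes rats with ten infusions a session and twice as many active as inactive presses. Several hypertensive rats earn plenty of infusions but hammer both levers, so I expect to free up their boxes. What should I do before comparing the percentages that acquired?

Keep those rats running if their catheters are patent. They may discriminate once nicotine becomes expensive, and removing them could inflate your strain difference.

Replace the ten-infusion rule with each strain's upper 95% saline confidence limit for the same three sessions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Send everyone above it into escalation. Choose a window now, and count rats newly reaching 2:1 there as late acquirers, without rechecking intake. Include their demand data, and show the percentages with and without them.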